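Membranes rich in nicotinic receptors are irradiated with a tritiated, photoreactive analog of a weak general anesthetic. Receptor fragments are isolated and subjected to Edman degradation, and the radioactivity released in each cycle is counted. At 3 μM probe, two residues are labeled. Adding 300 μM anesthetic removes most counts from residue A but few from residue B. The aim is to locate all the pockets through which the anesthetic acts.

Question 1. Can B be dismissed as background?

Answer. No, B is unresolved. Simple competition leaves a fraction (1 + P/Kp)/(1 + P/Kp + L/KL) of the counts, where P and L are the free probe and anesthetic concentrations. If their respective dissociation constants, Kp and KL, were 1 and 300 μM, a true site would keep 80%. Joint occupancy could also preserve labeling. Neither effect depends on the detector, though their frequency is not established.

Question 2. Which measurements would help most?

Answer. Vary the probe across its active range and plot counts per mole of fragment. An early plateau favors a pocket, whereas a straight line suggests weak or nonspecific contact. Compare shapes, because yields depend on residue chemistry. Then replicate the competition at the lowest countable probe concentration.

Question 3. If both residues saturate early but B stays unprotected, what should be mutated?

Answer. Begin with A's pocket, and include B's if structural or functional evidence supports it. Dock probe and anesthetic in the state the anesthetic stabilizes, allowing one or two helical turns between label and pocket. Mutate lining residues, then test both normal function and anesthetic sensitivity.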